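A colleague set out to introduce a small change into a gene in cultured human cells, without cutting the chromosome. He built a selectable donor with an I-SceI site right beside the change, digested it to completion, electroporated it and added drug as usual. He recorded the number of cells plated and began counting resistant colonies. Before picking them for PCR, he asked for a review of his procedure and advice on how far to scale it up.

I would hold off on scaling, because the digest may be working against him. Although free ends encourage integration, the DNA has to survive delivery first. In fibrosarcoma cells, circular donor cleaved intracellularly can yield around three times as many resistant colonies, and pre-cut donor may yield no targeted clones at all. That is not established for other lines, so he should check his own.

He should electroporate 10 micrograms of circular donor plus about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. His present preparation and a nuclease-free circular donor belong alongside it, with empty vector equalizing the DNA. Each needs several selection densities and a drug-free plate of about 500 cells. Dividing resistant colonies by cells plated and then by plating efficiency separates integration from survival.

The cut position also concerns me, since even correctly targeted clones often lose an adjacent edit. About 1 kb of separation, within the homology, is a better starting guess.

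Finally, he should require both junctions and the sequenced edit, then counterselect against the backbone and sequence once more.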